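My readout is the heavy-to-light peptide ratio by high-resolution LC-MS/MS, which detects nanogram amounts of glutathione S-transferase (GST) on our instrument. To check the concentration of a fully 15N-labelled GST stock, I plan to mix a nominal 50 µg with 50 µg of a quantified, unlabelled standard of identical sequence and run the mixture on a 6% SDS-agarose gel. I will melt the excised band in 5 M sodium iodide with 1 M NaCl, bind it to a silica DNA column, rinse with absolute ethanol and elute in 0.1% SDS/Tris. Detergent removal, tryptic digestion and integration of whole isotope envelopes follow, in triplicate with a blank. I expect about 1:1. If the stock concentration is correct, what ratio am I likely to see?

The heavy and light GST are mixed before any handling, so a loss changes the ratio only if it distinguishes between them or leaves too little to measure.

In the gel, full 15N labelling adds about 1.2% to the mass, or roughly 300 Da on 26 kDa. SDS-agarose will not meaningfully resolve that, so excising the band should collect both forms equally.

Next the slice dissolves in sodium iodide, and I have to consider whether protein simply runs through a column designed for DNA. Some may. However, denatured protein can adsorb to silica, and this much salt should screen charge repulsion and reduce the solubility of SDS-protein complexes. Absolute ethanol should keep retained protein insoluble, while SDS/Tris should release at least some. I don't know the recovery, but I start with 100 µg. Even 0.1% surviving the column, detergent removal and digestion leaves 100 ng, and 0.01% leaves 10 ng. Failure would require almost complete loss, which that chemistry gives me no reason to expect. Whatever stays in the flow-through or on the silica has the same isotope ratio as what elutes.

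Could the GST become something else? Traces of iodine from oxidised iodide could modify tyrosine or oxidise methionine and cysteine, and heating could cause some deamidation. Both forms experience the same chemistry, so the unmodified peptides should decline in proportion. Backbone nitrogen does not exchange with solvent under these conditions, so heavy cannot become light.

After digestion, the paired peptides should essentially co-elute and ionise equally. Residual SDS or salt would suppress both. Slightly incomplete enrichment would spread the heavy signal over several peaks, but whole-envelope integration captures that, and the blank checks for background GST. Equal masses would contain about 1.2% fewer heavy molecules, giving a ratio near 0.99, which is probably within replicate scatter.

If the stock concentration is correct, I expect a heavy-to-light ratio of about 1:1, and I would run the experiment as planned.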